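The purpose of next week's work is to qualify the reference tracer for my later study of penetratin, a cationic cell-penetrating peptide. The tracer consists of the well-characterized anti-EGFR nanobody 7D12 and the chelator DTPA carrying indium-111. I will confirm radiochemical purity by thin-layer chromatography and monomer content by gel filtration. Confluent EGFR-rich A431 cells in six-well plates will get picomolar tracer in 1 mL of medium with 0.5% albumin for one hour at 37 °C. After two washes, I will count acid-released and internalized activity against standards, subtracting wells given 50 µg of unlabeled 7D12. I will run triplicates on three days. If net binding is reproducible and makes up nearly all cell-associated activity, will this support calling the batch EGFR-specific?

The subtraction depends on unlabeled 7D12 blocking nearly all the receptors, and A431 cells carry a great many. A nanobody weighs about 15 kDa, so 50 µg is roughly 3.3 nmol, or 3.3 µM in 1 mL. A confluent well with around two million cells and two million receptors per cell holds about 7 pmol of EGFR. The competitor therefore exceeds the receptors several hundredfold and sits far above its nanomolar dissociation constant, so the block should be nearly complete.

That same receptor pool, equivalent to several nanomolar, could capture a sizable share of a picomolar tracer. Depletion would complicate an affinity measurement, but you are asking only whether binding is specific. Blocked wells would retain somewhat more free tracer, which would slightly overestimate background and make the net value conservative.

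Next I wonder whether competition by the same protein could disguise binding to something else. Self-blocking strictly demonstrates saturable binding, but 7D12 has an established EGFR epitope, and the unlabeled competitor would not be expected to displace sticking caused by the chelate or free indium. Penetratin could promote charge-driven uptake, but it belongs to the later study and is absent from this tracer. Chromatography and gel filtration address free label and aggregates, while albumin limits adsorption to plastic.

An hour at 37 °C also allows internalization, so surface counts alone could miss some receptor-mediated uptake. You are counting both the acid-released and internalized fractions, which covers that. Fluid-phase uptake should be small and similar in blocked wells, so it subtracts out. Some tracer may dissociate during the two washes, but that would reduce the specific signal and could not create it. Triplicates on three days will show whether this handling is consistent.

Reproducible net binding that accounts for nearly all cell-associated activity would support calling this batch EGFR-specific. I am confident in that reading, and you can run next week's qualification as planned.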